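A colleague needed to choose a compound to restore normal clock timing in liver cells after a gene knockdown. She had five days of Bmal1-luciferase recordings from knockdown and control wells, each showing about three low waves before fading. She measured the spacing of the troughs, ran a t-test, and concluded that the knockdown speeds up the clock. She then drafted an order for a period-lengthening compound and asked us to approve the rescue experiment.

The order should wait, because the choice of compound depends on a direction that is not yet established. Shallow waves can change shape between cycles, moving troughs differently from other landmarks. The same wells may then appear significantly faster by one measure and significantly slower by another. A t-test cannot detect a bias that replicates share.

She should detrend and smooth the traces, fix one time window, and obtain five periods per well. One comes from fitting y = A·exp(−kt)·cos(2πt/τ + φ), where τ is the period. The others are the mean intervals between peaks, troughs, rising mean-crossings, and falling mean-crossings. For each separately, she should compare groups with 10,000 label permutations within experiments and apply a Bonferroni correction. Averaging the five would conceal disagreement.

If all point toward shortening, the rescue is reasonable, even if some miss significance. An effect confined to troughs is tentative. If significant effects oppose each other, the direction is unresolved. No estimator is known to be best, so she would need a second reporter or longer recordings before choosing a compound.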